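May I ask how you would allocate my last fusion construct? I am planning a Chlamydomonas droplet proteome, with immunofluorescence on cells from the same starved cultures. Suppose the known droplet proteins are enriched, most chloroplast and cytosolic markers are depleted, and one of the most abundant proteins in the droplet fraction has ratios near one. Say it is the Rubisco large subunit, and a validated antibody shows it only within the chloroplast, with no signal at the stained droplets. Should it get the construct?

Set Rubisco aside as a contaminant and use the construct elsewhere. A flat ratio is a poor reason to reject an abundant protein whose location is still open, especially one resembling a droplet coat. The major droplet protein of Lobosphaera incisa is unenriched, yet its fusion goes to droplets in pollen tubes. But abundance only earns a protein a localization test, and your imaging would already have supplied one, in the very cells concerned, placing it solely in the chloroplast. Since the other markers separate, keep the preparation and clone your next abundant, enriched candidate.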